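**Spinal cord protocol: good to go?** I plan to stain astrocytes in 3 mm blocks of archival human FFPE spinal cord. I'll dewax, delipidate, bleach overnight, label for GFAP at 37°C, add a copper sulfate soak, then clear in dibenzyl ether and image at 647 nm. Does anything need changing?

**Best answer:** You're darkening the tissue after putting your label into it. A background suppressor used at that point can take real signal with it.

In thick, cleared blocks, copper can do just that, probably by acting on the antibody's fluorophore. Delicate processes may vanish, making your astrocytes look less branched than they are.

Swap the order so that copper precedes every antibody. Bleach, wash, and soak for three hours in the dark in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Then wash in PBS, twice for an hour and once overnight. The pigment will still be suppressed weeks later.

Other labs have had mixed outcomes, so test matched pieces with and without the early soak, including no-primary controls. With unchanged settings, background should drop while GFAP signal above background holds from surface to middle.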